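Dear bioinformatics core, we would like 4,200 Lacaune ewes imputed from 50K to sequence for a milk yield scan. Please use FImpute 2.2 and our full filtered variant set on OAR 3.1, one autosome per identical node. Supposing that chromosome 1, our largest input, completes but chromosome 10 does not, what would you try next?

Dear colleague, memory would be most people's guess, but it is unlikely if a much larger input fits on the same hardware. We would look at the decision to submit everything, regardless of local support. An algorithm inferring dense detail from sparse measurements can founder where the imbalance is greatest, and take the entire job with it.

On this assembly, chromosome 10 has unusually many sequence variants and few array markers at 70–74 Mb, probably too few to resolve haplotypes. That block can abort FImpute, costing your scan the whole chromosome. The evidence is thin, so we would confirm the imbalance in your files beforehand, comparing counts per 1-Mb window with chromosome medians.

We would then drop 70–74 Mb from reference genotypes, target genotypes and map, renumber the markers, and resubmit. Please list that interval as untested. Similar windows that allow a run to finish will stay in, flagged, because milk yield associations there may rest on poor genotypes.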